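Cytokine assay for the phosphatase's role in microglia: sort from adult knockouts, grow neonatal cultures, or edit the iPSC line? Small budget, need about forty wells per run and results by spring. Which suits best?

Neonatal cultures suit this best, assuming the knockout colony is breeding. They are cheap and can fill forty wells within about three weeks of a birth. Adult sorting yields too few cells to do that economically, while iPSC editing, validation and differentiation could take months and most of your budget.

Set up matings now. Prepare mixed glia from pups at postnatal days one to three, keeping each brain separate while you genotype, and grow them in poly-D-lysine-coated flasks in DMEM with 10% serum. Shake off the microglia at days ten to fourteen, then refeed for a second harvest about a week later. At 20,000 to 30,000 cells per well in a 96-well plate, you need roughly a million per run, so start with three or four pups per genotype. If yields are low, add M-CSF equally to both groups.

Rest the cells for a day or two, then pilot LPS at 1 to 100 ng/mL, collecting at six and 24 hours for TNF and IL-6. Keep a submaximal dose, because saturation can hide the loss of a negative regulator. ELISAs you coat yourself keep costs down. Use littermate controls, check purity with Iba1, normalise to cell number, and repeat across three litters, counting animals rather than wells as replicates.

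Neonatal cells in serum do not fully resemble adult microglia, so confirm your main result in a small adult isolation, where CD11b beads can save sorting fees. Adults become the first choice if your question concerns ageing or established disease. The iPSC route is worth its cost only if you need a human result and can let the deadline move.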